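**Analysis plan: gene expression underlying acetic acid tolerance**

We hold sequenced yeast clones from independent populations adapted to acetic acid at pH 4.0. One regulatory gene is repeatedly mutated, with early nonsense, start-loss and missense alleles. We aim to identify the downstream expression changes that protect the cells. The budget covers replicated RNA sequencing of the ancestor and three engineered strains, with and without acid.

**Strains.** We will introduce one observed start loss and one observed missense change separately into the ancestor's native gene, without markers or other edits. A full deletion will be the third strain, and the first dropped if funds run short.

**Rationale.** Expression profiles can explain tolerance only if they come from tolerant strains. Despite the disruptive annotations, removing the gene could make cells acid sensitive while still switching on some of the same pathways. Its profile would then look convincing but describe the wrong phenotype. The frequency of such reversals is unknown, so we will check directly.

**Check before sequencing.** We will spot tenfold dilutions of all strains and the corresponding evolved clones on the original acid medium and on acid-free medium. Neither another weak acid nor a reporter will substitute. Reconstructions proceed if they match their evolved clones. Otherwise, we will backcross to find additional contributors.

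**Contrasts.** The primary contrast is each validated reconstruction against the ancestor in acid. Changes shared by both alleles become candidates for protection. The deletion counts as a model of adaptation only if it matches their growth under selection.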